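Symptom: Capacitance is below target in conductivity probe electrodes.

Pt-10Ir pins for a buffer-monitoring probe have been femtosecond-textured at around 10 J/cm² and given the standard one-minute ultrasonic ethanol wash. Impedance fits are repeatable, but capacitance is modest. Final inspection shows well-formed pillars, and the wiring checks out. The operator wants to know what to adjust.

A textured surface can lose working area and still look complete. Brief sonication can fracture off features up to 5–10 µm, taking capacitance and charge storage with them.

Before changing laser settings, image one location on a fresh pin before and after washing. If features vanish, switch to a CO₂-snow jet, angled about 30° to the stage, at the mildest setting that removes nanoparticles. Expect similar stability, smaller losses (pieces up to 2–4 µm) and usually higher capacitance. Evidence is limited to brief saline testing, so confirm in your buffer.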